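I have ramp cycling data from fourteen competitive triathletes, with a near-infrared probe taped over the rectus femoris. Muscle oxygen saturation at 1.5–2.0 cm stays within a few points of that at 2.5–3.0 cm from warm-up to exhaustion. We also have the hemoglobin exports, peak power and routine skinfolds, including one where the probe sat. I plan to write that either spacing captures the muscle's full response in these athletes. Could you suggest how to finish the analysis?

Start with the probe-site skinfolds, because matching saturations cannot support that sentence. The slope calculation cancels thin absorbers like pigment, but even a triathlete's few millimetres of fat enter both measurements. Fat changes less during cycling and can damp both falls alike.

1. Halve each skinfold to approximate the overlying thickness.
2. From each pair's oxygenated and deoxygenated signals, obtain HbT = HbO + HbR and SmO2 = 100 × HbO/HbT.
3. Subtract SmO2 at exhaustion from SmO2 during easy pedaling.
4. For each pair, plot and fit fall = a + b × thickness, with a confidence interval for b. This is the main test. A negative slope supports dilution, although you should examine sex and peak power as other explanations.
5. Compute 100 × (HbT_long − HbT_short)/HbT_short. An excess at the longer spacing suggests layering, since muscle is richer in hemoglobin.

Write that the two spacings gave similar results. If falls diminish with thickness, call them probably attenuated and allow for thickness when comparing athletes. With fourteen people, a flat slope leaves the question open. Neither outcome reveals the true muscle fall, since you have no muscle-only reference.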